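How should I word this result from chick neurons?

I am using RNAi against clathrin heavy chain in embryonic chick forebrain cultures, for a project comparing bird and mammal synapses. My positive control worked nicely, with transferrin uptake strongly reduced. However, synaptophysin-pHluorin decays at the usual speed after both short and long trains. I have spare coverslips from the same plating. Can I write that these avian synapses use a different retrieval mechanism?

Best answer: Not yet, because a mammalian synapse can behave exactly like this and still need clathrin. Expect mouse hippocampal neurons to lose most transferrin uptake at roughly 25% residual clathrin while retrieving vesicles almost normally. Retrieval gives way at around half that level, including at physiological temperature and with long trains. Your control can thus be blocked well before the knockdown is deep enough.

Use the spare coverslips for a depletion series, with daily points from about 70% loss to 90% or beyond. At each point, quantify background-corrected clathrin immunofluorescence as a fraction of that in nearby untransfected cells, and run both assays. Convert traces to (F − baseline)/(peak − baseline) and take the starting decay slope. Then graph each assay against the clathrin fraction, and compare species at matching fractions.

The literature is mixed and chick thresholds could differ, so check where your own curves bend. Should retrieval stay normal, write that it "tolerated depletion to X% of control," supplying your measured value. Should it stall, test rescue and surface acid quenching.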